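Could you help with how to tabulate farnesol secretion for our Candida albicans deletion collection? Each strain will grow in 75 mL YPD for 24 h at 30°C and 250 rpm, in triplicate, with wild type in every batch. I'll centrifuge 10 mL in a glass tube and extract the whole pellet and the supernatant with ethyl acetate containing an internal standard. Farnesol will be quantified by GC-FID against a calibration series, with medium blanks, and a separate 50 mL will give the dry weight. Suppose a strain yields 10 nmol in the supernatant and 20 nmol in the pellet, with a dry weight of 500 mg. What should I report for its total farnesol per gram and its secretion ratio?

The farnesol and the dry weight come from different volumes, so first put them on the same basis. Since 50 mL gives 500 mg, the 10 mL you extracted contains 100 mg, or 0.100 g, of dry cells. Its total farnesol is 10 + 20 = 30 nmol.

Separating the fractions could in principle lose or misassign some farnesol, but your procedure leaves little room for that. Glass limits adsorption, farnesol evaporates very little during a short spin, and ethyl acetate extracts it well. You extract both fractions in full, each with an internal standard to correct for solvent handling losses. The supernatant is only about 1 nmol/mL, so roughly 0.2 mL of medium trapped in the pellet would transfer about 0.2 nmol, or 1% of the pellet value. Small recovery differences would also be shared by the wild type in each batch, so no further correction is needed.

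Calculate each replicate separately, then tabulate the mean, standard deviation and value relative to that batch's wild type. Define the ratio in the column heading, because secretion can be expressed against either the pellet or the total.

For this strain, report total farnesol of 300 nmol/g dry weight (about 67 µg/g), made up of 100 nmol/g in the supernatant and 200 nmol/g in the pellet. The supernatant-to-pellet secretion ratio is 0.50, meaning that 33% of the total is extracellular.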